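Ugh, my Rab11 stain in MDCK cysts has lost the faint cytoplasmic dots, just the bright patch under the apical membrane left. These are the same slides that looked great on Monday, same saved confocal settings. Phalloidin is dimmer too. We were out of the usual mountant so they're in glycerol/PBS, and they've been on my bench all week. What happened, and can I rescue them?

The mountant is almost certainly the culprit. Glycerol/PBS has no antifade, so Monday's imaging and a week of light will have bleached the dyes, while phalloidin and antibodies gradually dissociate at room temperature. Faint dots disappear first. If a properly stored slide also looks dim, check the confocal.

Rescue is worth trying. Float the coverslips off in PBS, wash, reblock and repeat the primary overnight, followed by secondary and fresh phalloidin. Postfix in 4% PFA for 10 minutes, wash, mount in antifade with a spacer and store dark at 4°C. Remounting alone won't restore signal. If you're still out of mountant, use 0.5% n-propyl gallate in 90% buffered glycerol.

For quantification, use Monday's images or fresh cysts, since restained intensities won't be comparable.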